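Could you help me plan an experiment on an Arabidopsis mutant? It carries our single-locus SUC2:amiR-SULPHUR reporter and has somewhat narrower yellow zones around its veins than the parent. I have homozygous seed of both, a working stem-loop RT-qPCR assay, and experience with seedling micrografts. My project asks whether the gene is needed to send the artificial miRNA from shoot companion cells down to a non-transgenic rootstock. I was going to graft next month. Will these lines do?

Yes, use the lines you have. SUC2 misleads when vein halos are taken as a measure of local cell-to-cell spread, because phloem delivery can conceal defects in secondary plasmodesmata. That question calls for an epidermal source. You are measuring delivery from companion cells to a rootstock, so the phloem route is exactly what you want to test.

1. Graft mutant and parental reporter scions onto the same non-transgenic wild-type rootstock genotype. Include wild-type self-grafts to establish assay background.
2. If possible, add scions hemizygous for the reporter. They show what a smaller supply does when transport is normal.
3. Grow all combinations together. Discard failed unions and plants with adventitious scion roots, since those roots carry the transgene and make their own artificial miRNA.
4. Harvest scion leaves and rootstocks separately at the same age, avoiding the junction. Collect several independent pools for each combination.
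5. Measure the artificial miRNA in both parts, normalising to a reference RNA that you have checked is stable across genotypes.
6. For each pool, divide rootstock abundance by scion abundance. Compare the mutant's ratios with the parent's, reporting the variation between pools.

Base your conclusion on that ratio. A scion that makes less RNA will deliver less even with normal transport, so a weak root signal alone settles little. If both parts fall in proportion, reduced supply is the simpler explanation. If the ratio falls while the hemizygous control stays near the parent, you have evidence for impaired phloem entry or long-distance delivery, even if the mutant scion also contains less RNA.

These grafts will not by themselves separate entry, transit and unloading, so describe the result as an effect on shoot-to-root delivery. You can go ahead next month without building another reporter.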